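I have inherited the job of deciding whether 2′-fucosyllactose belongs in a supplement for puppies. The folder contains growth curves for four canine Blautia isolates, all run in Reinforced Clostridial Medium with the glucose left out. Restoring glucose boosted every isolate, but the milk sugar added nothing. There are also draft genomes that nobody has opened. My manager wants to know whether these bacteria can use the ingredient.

What I really have is an absence of extra growth in one broth. That broth can leave a clostridium looking unable to use a sugar that it consumes in yeast-Casitone medium. The cause is unknown and I cannot assume Blautia behaves likewise, but it is reason to retest. The glucose curves tell me nothing about oligosaccharide enzymes or uptake.

So I need both media side by side, with 1% substrate, for 48 hours. Each gets its own sugar-free, glucose and uninoculated tubes, and I will borrow a known user. Within each medium I will subtract the sugar-free curve area from the test area.

Above all, I must see whether the substrate goes. I will spot supernatants for thin-layer chromatography with 2′-fucosyllactose, lactose and fucose standards, then measure acids. If both fragments simply accumulate, that is only cleavage. Loss with extra growth or acid is use.

Before preparing a third medium, I will open those genomes. A GH95 fucosidase with a signal peptide, or with a complete fucosyllactose transporter, would keep me suspicious of the broth. An intracellular enzyme alone would not.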